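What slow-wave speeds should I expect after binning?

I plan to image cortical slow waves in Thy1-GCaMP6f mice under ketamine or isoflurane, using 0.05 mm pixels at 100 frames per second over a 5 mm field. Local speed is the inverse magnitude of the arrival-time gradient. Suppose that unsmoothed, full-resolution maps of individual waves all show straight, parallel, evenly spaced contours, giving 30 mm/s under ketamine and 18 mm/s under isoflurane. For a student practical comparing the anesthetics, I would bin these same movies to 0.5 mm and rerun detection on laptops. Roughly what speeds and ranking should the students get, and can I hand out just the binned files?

Coarse pixels can inflate a speed calculated from an inverse gradient, because averaging removes small bends and irregularities that steepen the local arrival-time map. That requires fine structure to remove. Here the unsmoothed maps of individual waves already have straight, parallel, evenly spaced contours, so their simplicity is not a product of smoothing or averaging across events. Arrival time is a plane, and averaging a plane over equal blocks preserves its slope.

Timing resolution deserves a calculation. At 30 mm/s, a wave crosses a 0.5 mm bin in about 17 ms, and at 18 mm/s it takes about 28 ms, against a frame interval of 10 ms. The original pixels were separated by delays of only 1.7 and 2.8 ms. A detection procedure that resolved those gradients will have an easier task with delays ten times longer and a hundred pixels averaged into each trace.

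Binning movies before detection is not quite the same as binning arrival maps, since each rising edge is broadened by the transit time across the bin. For a uniform plane wave, though, the broadening is the same everywhere, and any resulting timing offset cancels in the gradient. The same holds for a uniform GCaMP6f delay.

The remaining grid is ten by ten, ample for estimating a constant slope. Crossing the field takes about 170 ms under ketamine and 280 ms under isoflurane, a difference of eleven frames, so the ranking is in no danger from sampling.

Students should get about 30 mm/s under ketamine and 18 mm/s under isoflurane, with ketamine roughly 1.7 times faster. Given the maps described, I am confident of both the values and the ranking. Hand out just the binned files.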